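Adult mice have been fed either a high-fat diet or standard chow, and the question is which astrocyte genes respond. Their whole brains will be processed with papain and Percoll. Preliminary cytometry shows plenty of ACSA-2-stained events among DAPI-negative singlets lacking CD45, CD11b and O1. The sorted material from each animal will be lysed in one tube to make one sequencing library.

The right gate follows from the fact that a library pools RNA from every collected event. Positive events comprise ACSA-2-high astrocytes and an intermediate population. Let f be the intermediate fraction of events, and r their average transcript content relative to a high event. Their share of transcripts is

w = fr / (1 − f + fr).

If a gene has abundance H in high events and I in intermediate events, its measured abundance, in unlogged transcripts per million, is approximately

M = (1 − w)H + wI.

For endothelial genes, I exceeds H. The same holds for neuronal genes, even after the listed exclusions. Neuron survival appears nowhere in the equation, because an event need only contain RNA and pass the gates, as a fragment without a nucleus can.

Both unwanted contributions shrink as f approaches zero. Therefore, gate the two populations separately, use their contrasting scatter profiles to position the cut, and collect only high events. No general values of r or I are established, so gauge the effect by Snap25 and Pecam1 qPCR on strict, broad and unsorted samples.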